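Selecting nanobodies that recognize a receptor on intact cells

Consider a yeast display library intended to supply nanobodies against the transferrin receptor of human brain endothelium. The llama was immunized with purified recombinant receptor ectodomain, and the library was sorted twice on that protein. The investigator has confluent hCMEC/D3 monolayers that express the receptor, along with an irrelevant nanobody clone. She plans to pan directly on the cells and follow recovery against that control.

Direct panning is appropriate here. Extra precautions are needed when a library has been raised or sorted against tissue-derived membranes, which can carry extracellular matrix. The resulting matrix binders attach to material deposited by a monolayer and pass for cell binders, so such libraries are subtracted on the target cells' decellularized matrix in every round. This library was raised and sorted against a purified recombinant protein. Neither stage supplied matrix antigens, and a week spent preparing matrix plates would serve little purpose.

The usual procedure is as follows.

1. Induce the pool and the irrelevant clone, and confirm that both display their nanobodies.
2. Block confluent monolayers for 30 minutes in PBS with 1% BSA. Use this buffer at 4°C throughout binding and washing.
3. Apply about 0.85 × 10⁶ yeast per cm², with enough wells to represent the pool's diversity tenfold. Put the irrelevant clone in separate wells at the same density.
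4. Rock gently for two hours, then wash three times, taking care to leave the monolayer attached.
5. Scrape the wells into SD-CAA medium. Plate dilutions for counting, and regrow the rest of the pool.
6. Divide the number of yeast recovered by the number applied. Repeat the selection until the pool's recovery clearly exceeds that of the irrelevant clone.
7. Test individual clones on cells, then test their soluble nanobodies on live cells and tissue sections.

With this history, rising recovery over the control can reasonably be read as enrichment of cell binders. The panning favors clones whose epitopes remain accessible when the receptor sits in its membrane. As with any antibody to a defined antigen, specificity is then confirmed by competition with the purified ectodomain or by reduced binding after receptor knockdown.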